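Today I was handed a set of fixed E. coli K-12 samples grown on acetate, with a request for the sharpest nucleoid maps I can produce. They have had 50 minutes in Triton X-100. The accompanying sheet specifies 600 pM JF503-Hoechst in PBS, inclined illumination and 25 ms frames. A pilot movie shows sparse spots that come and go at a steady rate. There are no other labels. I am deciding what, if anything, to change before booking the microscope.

What catches my eye is JF503-Hoechst in PBS. This probe needs no switching buffer, but it is brighter in Tris with cysteamine (MEA), enough to cut localisation error by about a third. I would normally worry about thiol-induced blinking, but binding times stay similar. I will prepare fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, then adjust to pH 8.0. To confirm the gain, I will image the same cells in both buffers at identical settings, comparing photons per frame, precision and event durations before merging localisations.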